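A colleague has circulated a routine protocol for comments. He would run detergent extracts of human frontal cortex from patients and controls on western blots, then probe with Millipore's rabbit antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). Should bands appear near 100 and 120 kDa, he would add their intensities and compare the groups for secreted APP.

That sum would include an unidentified protein. With this antibody and tissue, only the 120 kDa band aligns with the cleaved forms sAPPα and sAPPβ.

He should first run one or two extracts with antibodies specific to each form and compare the KPI signal with their upper bands. Even aligned signal cannot establish secretion, since full-length APP can carry KPI and runs close by. He should report the aligned band as pooled KPI-containing APP and measure the other separately. If including it changes the group comparison, he should present both results.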